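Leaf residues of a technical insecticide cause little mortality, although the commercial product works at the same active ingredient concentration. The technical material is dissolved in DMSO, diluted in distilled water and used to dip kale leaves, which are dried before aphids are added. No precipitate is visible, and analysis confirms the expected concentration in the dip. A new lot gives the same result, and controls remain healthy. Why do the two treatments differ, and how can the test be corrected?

The likeliest cause is poor wetting, because your dip has no surfactant. Kale is very waxy, so water containing a little DMSO runs off and leaves almost no insecticide, even when it is fully dissolved at the correct concentration. The commercial product contains surfactants that let it spread and stay on the leaf, and probably help the insects take it up.

Before changing solvent or raising the dose, add a nonionic wetter such as Tween-80 or Triton X-100 at 0.01% to every dip, including the control, and keep DMSO constant at 1% or less. Try spare leaves first, raising the wetter towards 0.1% if the liquid still beads. Dip for ten seconds with gentle agitation, then dry with the test surface upwards. Use leaves of similar age and handle them by the edges, since rubbing removes wax.

To confirm the cause, compare technical material with and without wetter against the product at one normally effective concentration, including DMSO controls with and without wetter. Score at 24, 48 and 72 hours, since residues can kill slowly even with a wetter. An even film and restored mortality would settle it.

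If the leaves wet evenly but kill stays low, the product's solvents or oils are probably improving uptake or keeping the residue from crystallising as it dries. Try an acetone stock diluted into the wetter solution, or add the technical material to a blank formulation if the manufacturer will supply one. A less waxy host such as Chinese cabbage also helps. For routine resistance monitoring, simply using the commercial product is a sound alternative.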